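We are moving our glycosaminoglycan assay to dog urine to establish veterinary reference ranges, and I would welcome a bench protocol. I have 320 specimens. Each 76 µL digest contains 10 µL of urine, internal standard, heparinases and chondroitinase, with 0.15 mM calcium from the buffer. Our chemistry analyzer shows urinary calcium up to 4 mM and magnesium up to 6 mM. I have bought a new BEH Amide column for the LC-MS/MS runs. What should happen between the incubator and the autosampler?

The step that matters most is adding EDTA after digestion. It looks dispensable, since heat stops the enzymes and nonvolatile additives can suppress signal. Without it, however, BEH Amide is reported to lose separation quickly even at low calcium, and overlapping isomers could push your ranges upward. Ultrafiltration leaves free calcium in the sample.

Take calibrators and blanks through the same preparation as the urine.

1. Choose 30 kDa regenerated cellulose filter plates, because polyethersulfone and polypropylene ones can release PEG-like polymers. Run water and acetonitrile through one and look for peaks 44 Da apart at m/z 400–1,800.
2. Calculate total calcium as buffer calcium + urine calcium × urine volume / digest volume. Your maximum is 0.15 + 4 × 10/76, or 0.68 mM. Magnesium adds 0.79 mM, so 2.5 mM EDTA covers both.
3. Let digestion finish while the enzymes still have their calcium. Then add a stock volume equal to digest volume × 2.5 / (stock mM − 2.5). For you, that is 4.0 µL of 50 mM EDTA.
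4. Give the sealed plates 10 minutes at 95 °C.
5. Centrifuge for 5 minutes at about 3,400 × g, and spin the supernatants through the filters at the same settings.
6. Dilute each filtrate with its own volume of acetonitrile in a glass insert. You will be injecting 1.25 mM EDTA.
7. Condition the new column with processed, pooled urine until separation is steady. Fast gradients may take dozens of injections.
8. Reinject that pool throughout, logging retention, peak width and isomer resolution.
9. Compare signals with and without EDTA, ideally on a spare column. If suppression is substantial, divert the EDTA window to waste or lower the dose while keeping an excess.

Support for this comes from a single laboratory, and calcium is only the presumed cause. Formal qualification extends only to cerebrospinal fluid, so validate dog urine before issuing ranges.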